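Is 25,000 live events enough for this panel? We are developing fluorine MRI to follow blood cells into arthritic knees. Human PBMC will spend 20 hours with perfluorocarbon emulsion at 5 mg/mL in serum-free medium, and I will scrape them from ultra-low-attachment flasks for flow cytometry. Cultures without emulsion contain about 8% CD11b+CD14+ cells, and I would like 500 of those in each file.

Best answer: Sizing the run from your unlabeled 8% assumes that labeling preserves composition, but it can shrink the measured monocyte fraction roughly 8- to 17-fold, despite those flasks, scraping and normal viability. Budget for 5–12% of baseline, or about 0.4–1% of live cells. Your file might hold just 100 monocytes. Acquire 500 / (0.08 × 0.05) = 125,000 live events instead. The evidence for this factor is thin, so pilot labeled and unlabeled cultures from several donors, and compare their absolute monocyte yields as a separate quality check.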